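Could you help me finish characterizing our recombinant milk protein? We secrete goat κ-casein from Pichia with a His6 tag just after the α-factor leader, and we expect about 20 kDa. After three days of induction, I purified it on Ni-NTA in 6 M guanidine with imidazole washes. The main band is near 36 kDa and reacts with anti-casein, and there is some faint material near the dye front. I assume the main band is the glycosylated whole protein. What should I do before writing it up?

Your main band may be considerably shorter than the whole protein. κ-Casein is exposed to host proteases, and O-mannosylation can more than compensate for the missing length on a gel. Guanidine purification does not settle this, because tagless fragments can copurify. Native histidine clusters are the probable reason, though that remains an inference. Give step 3 priority.

1. Annotate the construct with exposed lysines and arginines, likely glycosylated stretches and histidine clusters, counting even three alternating histidines. If one cut separates the tag from both the glycosylated region and a cluster, make that tagless fragment a leading candidate.

2. Run anti-His and anti-casein blots side by side, ideally including a C-terminally tagged construct. A band showing only the C-terminal tag suggests N-terminal loss. Resolve the dye-front material on a stained peptide gel, since it could hold your tag and escape blotting.

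3. Have every major band Edman-sequenced, especially the 36 kDa band, and allow for overlapping reads. Count from each start to the construct's end and multiply by roughly 110 Da. This is an upper bound, because the C-terminus may also be missing. Peptide mass spectrometry with a nonspecific cleavage search can confirm identity, but it may miss long or glycosylated peptides, and leader peptides may come from minor species.

4. Use periodic acid–Schiff stain and broad-specificity α-mannosidase, with an enzyme-only lane. If your construct lacks N-glycosylation sites, staining plus a downshift supports O-mannosylation. PNGase F leaves O-glycans in place. Do not size the chain from the digest, which may be incomplete or contain proteases.

5. Purify again with protease inhibitors. An unchanged pattern points to earlier cleavage. If you try a protease knockout, resequence, because another enzyme may cut nearby.

Your final assignment should explain the start, both blots, nickel binding and the small material. Without evidence for both ends, write "a casein-reactive species migrating at 36 kDa that may be truncated."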